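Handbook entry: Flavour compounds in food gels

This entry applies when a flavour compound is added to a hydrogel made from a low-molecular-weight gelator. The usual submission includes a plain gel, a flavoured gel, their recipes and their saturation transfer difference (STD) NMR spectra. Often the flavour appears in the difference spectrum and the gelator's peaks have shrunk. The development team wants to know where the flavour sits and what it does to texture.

Do not report shrinking gelator STD as displacement. Fibres are not limited to a set number of sites, and a flavour can become part of them even when it is bulky and exchanges visibly. Firmer, softer and unaltered gels can all show the decrease. Steps 2 and 3 matter most in telling them apart.

1. Match the control's gelator concentration to the sample's, because replacing gelator with flavour also dilutes it.

2. Wait for steady intensities, then acquire fully relaxed proton spectra with a coaxial standard. Rigid material is invisible, so each component's solid fraction equals 1 − visible concentration/total concentration.

3. Acquire carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra to detect rigid flavour. Keep gels wet, because drying precipitates solutes. Broad peaks suggest disordered incorporation. Sharp peaks matching pure flavour, with extra powder diffraction reflections, indicate separate crystals.

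4. Saturate only the network, for example at 0 ppm with a 40 ppm reference, for 0.25–6 seconds. Calculate STD = (I₀ − Isat)/I₀ from reference and saturated intensities. Fit STD(t) = STDmax[1 − exp(−kt)] and compare STDmax × k, since initial slopes limit relaxation and rebinding bias.

5. Read the results together. Flavour STD with broad CP/MAS peaks supports co-assembly, with firming plausible if more gelator is solid. Weak STD alone suggests surface contact. Neither signal suggests dissolved flavour. If dissolved gelator rises, expect softening and monitor setting for hindered nucleation or growth. Remember that STD misses very slowly exchanging molecules.

6. Cross-check with proton T₁ during heating. Incorporated, exchanging flavour tracks the gelator, with similar values across its protons that diverge on melting. Strong negative flavour–gelator nuclear Overhauser effects also support association.

7. Finish with rheology, because these rules come from a narrow evidence base. Treat modulus or STD differences around 10% as possible noise.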